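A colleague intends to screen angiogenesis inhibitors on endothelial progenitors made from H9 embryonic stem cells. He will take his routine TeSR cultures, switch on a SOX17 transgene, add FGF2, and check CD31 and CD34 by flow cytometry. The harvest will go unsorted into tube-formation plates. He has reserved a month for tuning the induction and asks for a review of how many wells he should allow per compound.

Move the H9 cultures into E8 for several passages before inducing them, and settle the well count afterward. Cells maintained in E8 become about 90% CD31+CD34+ under SOX17 and FGF2. Those from TeSR convert less efficiently, so a month spent on induction settings alone would leave purity on the table. With no sort, every unconverted cell goes into the assay, and a compound's apparent effect could partly reflect its action on those cells.

Three passages is a sensible first attempt, although the number needed could differ. Then give at least 500 ng/mL doxycycline for four to five days, replate on day 2, and supply 25 ng/mL FGF2 from that point. The cells still need FGF2 after adapting to E8. Choose between a day 5 and a day 8 harvest by the double-positive fraction.

Replicate numbers depend on the variation between wells, which should be measured in the population the screen will actually use. He should spend the first part of his month on E8 adaptation, then size the screen from control plates of those cells.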